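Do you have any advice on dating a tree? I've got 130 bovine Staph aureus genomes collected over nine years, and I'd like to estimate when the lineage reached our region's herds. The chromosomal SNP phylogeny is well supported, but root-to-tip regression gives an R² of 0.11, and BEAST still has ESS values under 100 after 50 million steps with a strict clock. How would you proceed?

I'd test for temporal signal before running longer chains. An R² of 0.11 doesn't rule out dating, but nine years may be too short a window.

Mask mobile elements and recombination (Gubbins), then check rooting, dates and outliers in TempEst, analysing divergent lineages separately. Run BactDating with real dates and about 20 date permutations. The real rate interval should fall outside the permuted ones.

If it does, try BEAST with a relaxed lognormal clock, a constant-size coalescent and constant-site correction. Run three chains of 200 million steps, aiming for agreement and ESS above 200, then check sensitivity with a skyline model. Otherwise, use a published rate prior, roughly 1 to 3 × 10⁻⁶ substitutions/site/year, and report dates as conditional on it.

Include close relatives from elsewhere, since arrival probably falls between their split and your local clade's common ancestor, and there may have been several introductions.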